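An endotoxin test is meant to warn of bacterial material in a preparation, such as vesicles collected from cultured intestinal worms. It responds to lipopolysaccharide, a surface component of many bacteria. Mycoplasmas have none, so a harvest can carry them and still pass.

Autometallography is meant to reveal metals in tissue. Although this stain is extremely sensitive, brain sections that it leaves blank often show silver or mercury by mass spectrometry, probably because it develops only certain inorganic deposits. In both cases, a test for some members of a class is mistaken for a test of them all.

Consider a case from food analysis.

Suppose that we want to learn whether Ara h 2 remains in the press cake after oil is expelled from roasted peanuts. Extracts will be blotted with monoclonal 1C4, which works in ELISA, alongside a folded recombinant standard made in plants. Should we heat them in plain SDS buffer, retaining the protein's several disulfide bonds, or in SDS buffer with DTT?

The question concerns Ara h 2 in any form, but the antibody reads one small site, and forms that do not present that site will be scored as absent. The recombinant standard corresponds to the ordinary bacteria and the stainable deposits. The press-cake protein may correspond to the mycoplasma and the unstained metal, in which case we would wrongly conclude that pressing had removed it.

The earlier cases call for a second assay, whereas here a change of sample preparation restores detection. For unknown reasons, 1C4 can give no signal with non-reduced Ara h 2 from roasted peanuts, although it detects non-reduced recombinant protein. Neither ELISA success nor a disulfide-rich fold is grounds for choosing plain buffer. Take the second option, with 75 mM DTT and 10 minutes at 95 °C, and include unpressed roasted peanut extract as a natural control. Check any blank press-cake lane with a polyclonal reagent before reporting the protein as undetected.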